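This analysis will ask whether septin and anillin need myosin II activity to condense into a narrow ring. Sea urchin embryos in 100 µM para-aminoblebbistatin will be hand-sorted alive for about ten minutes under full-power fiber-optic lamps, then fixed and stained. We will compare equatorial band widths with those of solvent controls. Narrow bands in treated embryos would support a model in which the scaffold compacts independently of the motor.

Keep treated embryos dark, fix them under dim light, and sort them only afterward. Intense white illumination for 5–7 minutes can reverse the arrest without removing this nominally photostable drug. Live sorting could therefore produce contracting rings that falsely favor motor-independent compaction.

Only unexposed embryos will enter the model comparison, and each slide's lighting history will be logged. Because support for this reversal is only qualitative, we will also stain a deliberately illuminated sample, held at the same temperature, to check whether our lamps alter band width.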